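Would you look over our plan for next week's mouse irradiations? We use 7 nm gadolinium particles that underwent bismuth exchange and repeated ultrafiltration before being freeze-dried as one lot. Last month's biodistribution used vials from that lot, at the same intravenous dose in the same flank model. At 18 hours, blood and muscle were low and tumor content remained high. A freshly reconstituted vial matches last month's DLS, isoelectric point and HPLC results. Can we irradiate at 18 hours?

Yes, go ahead at 18 hours. An interval needs to be established afresh when particles near the renal filtration threshold are exchanged, acid-treated or ultrafiltered after their kinetics were measured. Such handling may remove the smallest particles and slow clearance without showing in routine assays. Your biodistribution was done on the finished lot, after all of that processing. It already describes the material you will inject, at the right dose and in the right model, so there is no call for further sizing or another time course.

Run the experiment in the ordinary way.

1. Reconstitute the vials with the same diluent, concentration and standing time as last month. Confirm that they have been stored as specified and that the solution is clear.

2. Enroll mice when their tumors reach the size range used for biodistribution. Randomize them by tumor volume to vehicle, particles alone, radiation alone, and particles plus radiation. Set group sizes from your model's variability and the smallest effect you care about.

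3. Stagger the injections so that each mouse reaches the irradiator 18 hours after its own dose. An injection at 3 pm corresponds to treatment at 9 am the next day. Record actual times and any failed injections.

4. Verify the irradiator's output, position the tumor in the field and shield the rest of the body. Give all groups the same anesthesia and handling.

5. Have someone unaware of the assignments measure tumors, and follow body weight and skin reactions to predefined humane endpoints.

Your main comparison is particles plus radiation against radiation alone, with the unirradiated groups showing whether the particles affect growth by themselves. The checks on the fresh vial are serving their usual purpose of screening for deterioration in storage, and they give no reason to change the plan.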